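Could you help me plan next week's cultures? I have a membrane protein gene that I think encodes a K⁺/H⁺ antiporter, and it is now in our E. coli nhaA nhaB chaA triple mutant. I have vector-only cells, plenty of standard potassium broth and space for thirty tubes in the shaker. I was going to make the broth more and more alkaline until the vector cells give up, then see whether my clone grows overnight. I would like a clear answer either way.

I would make fresh broth without the KCl and work at pH 8.0. Your standard broth helps the mutant tolerate alkali, so the vector cells probably won't give up until about pH 8.5. By then, a real antiporter may be unable to rescue growth, and you could discard a good gene. Withholding the extra potassium makes the control fail under milder conditions.

On Monday, prepare medium containing 10 g tryptone, 5 g yeast extract and 100 mM HEPES per litre. These nutrients bring enough potassium with them. Start from HEPES free acid and use Tris base to set one portion to pH 7.0 and another to 8.0. Don't add KCl or NaCl, or adjust with KOH or NaOH. Streak your two strains, plus the same host carrying an established K⁺/H⁺ antiporter and one carrying a Na⁺(Li⁺)-only antiporter. That last strain checks for rescue through trace sodium.

On Tuesday, take all four to an OD600 of 1.0 in the neutral portion. Dilute each 1:100 into both media and incubate at 37 °C.

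On Wednesday, wait the whole 24 hours before reading OD600, because rescue can start late. Look at the controls first. You need growth in every neutral tube, growth of the known positive at pH 8.0, and none from either negative there. If so, growth of your clone is a provisional yes. If not, your ingredients' trace cations may be responsible. Step finely through pH 7.5 to 8.5 and use the lowest value that distinguishes the controls.

Later, verify a yes by adding sodium-free KCl to everted vesicles and following acridine orange dequenching. KCl tolerance at neutral pH is optional support, informative only in a tight range around 0.9 M. Before accepting a no, repeat with 87 mM KCl against the vector. Few proteins have been tested this way, and yours might need more potassium.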